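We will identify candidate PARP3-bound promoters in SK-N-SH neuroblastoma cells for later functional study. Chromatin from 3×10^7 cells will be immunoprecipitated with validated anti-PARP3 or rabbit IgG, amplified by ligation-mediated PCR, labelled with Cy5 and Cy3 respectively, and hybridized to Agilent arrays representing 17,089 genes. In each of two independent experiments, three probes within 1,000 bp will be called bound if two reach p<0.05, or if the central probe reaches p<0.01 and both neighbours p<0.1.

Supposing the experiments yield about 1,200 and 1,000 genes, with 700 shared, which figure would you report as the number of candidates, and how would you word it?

I have two possible totals: 1,500 genes called at least once, and 700 called twice. The probe thresholds are permissive, and neighbouring probes see overlapping DNA fragments, so I expect some false calls in either experiment alone. That makes the intersection more attractive.

Could random array or amplification noise produce that overlap? Independent lists of 1,200 and 1,000 drawn from 17,089 genes would share about 70. We have ten times that, representing 58% of one list and 70% of the other. Unequal probe coverage would raise the chance figure somewhat, but random noise is not a credible explanation for most of it.

Systematic bias is harder to exclude, because ligation-mediated PCR favours some fragments and the dye assignment never changes. GC-rich promoters, including many developmental ones, could be affected twice. However, the IgG material undergoes the same amplification, which should offset much of the shared preference, and calls require support from more than one probe. To dominate the list, a bias would have to favour the PARP3 channel repeatedly at hundreds of promoters despite a validated antibody, and nothing given points to that. Some artefacts probably remain, which is acceptable in a candidate list, although it means I wouldn't treat 70 out of 700 as a false discovery rate.

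I would report 700, worded as follows: "ChIP-chip identified approximately 700 candidate PARP3-bound genes in SK-N-SH cells, defined by promoter enrichment over IgG in both of two independent experiments (approximately 1,200 and 1,000 genes individually, of 17,089 represented)." I'd put the 800 single-experiment calls in a supplementary list, and confirm the promoters chosen for functional work by ChIP-qPCR on unamplified material.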